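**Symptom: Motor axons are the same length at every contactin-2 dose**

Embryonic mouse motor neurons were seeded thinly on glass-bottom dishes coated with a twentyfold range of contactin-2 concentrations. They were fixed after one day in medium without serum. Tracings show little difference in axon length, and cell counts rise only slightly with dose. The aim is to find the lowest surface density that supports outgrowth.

**Likely cause:** The dish itself permits growth. Even a few cells apparently condition glass with their own proteins within a day, which can conceal the coating's activity.

**Confirm:** Seed an uncoated dish. Comparable growth points to background. This check matters because reports are inconsistent and the mechanism is inferred.

**Remedy:** Switch to glass patterned with hexagonal gold nanodots, and make the gaps nonadhesive with polyethylene glycol (PEG) silane. Treat the gold with thiol-nitrilotriacetic acid, followed by nickel. Orient the ectodomain through a membrane-proximal His tag, incubating overnight at 4°C at 1 µg/mL in PBS. Rinse five times, for 15 minutes each.

Begin near the native membrane density and widen the spacing until attachment fails. With single occupancy, dots d nanometers apart present 1.155 × 10⁶/d² molecules/µm².

**Verify:** Dishes with only PEG should be practically empty, and staining, cells and axons should end where the dots end. Axons need not be longer than before. Accept a substitute such as albumin blocking only if its ligand-free control stays cell-free throughout culture.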